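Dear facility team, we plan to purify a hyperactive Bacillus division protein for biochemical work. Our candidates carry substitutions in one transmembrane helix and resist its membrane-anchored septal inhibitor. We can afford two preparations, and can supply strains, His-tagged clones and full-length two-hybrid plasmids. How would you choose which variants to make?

Your choice depends on excluding a simpler explanation, namely lost binding. An indirect test of complete proteins can appear to exclude it while missing a severe defect in the cell. The cause of this discrepancy is unknown.

For your pair, helix substitutions can abolish septal recruitment yet leave full-length two-hybrid colour unaltered. Resistance plus normal colour could thus send both preparations to variants with no extra activity.

Before ordering, send us strains with each allele at the native locus, a fluorescent inhibitor and a separate ring marker. We'll count inhibitor-positive rings, check fusion integrity and abundance, and measure cell length without inhibitor. Meanwhile, run the two-hybrid with the inhibitor's transmembrane segment, which localizes alone, next to the full-length construct. Set aside variants with lost localization, weaker segment binding and normal length. Give priority to those that still recruit inhibitor and make short cells.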